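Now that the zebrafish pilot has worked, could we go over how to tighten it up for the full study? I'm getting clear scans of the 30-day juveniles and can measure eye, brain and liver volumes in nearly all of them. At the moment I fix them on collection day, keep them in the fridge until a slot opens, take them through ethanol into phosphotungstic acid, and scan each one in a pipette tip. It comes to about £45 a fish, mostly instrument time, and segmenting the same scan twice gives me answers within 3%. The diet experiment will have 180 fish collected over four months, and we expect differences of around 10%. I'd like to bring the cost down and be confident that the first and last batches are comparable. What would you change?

The two changes I'd make are to standardise the time in fixative and to scan several fish per run. The variable wait in the fridge is your main risk, because storage can alter shrinkage and staining enough to blur a 10% effect.

- Fix for a set time, such as 24 hours in 4% paraformaldehyde at 4°C, then wash and step into 70% ethanol. Book regular slots so that every batch waits equally long. Keep the pilot's staining time and concentration, with fresh solution and the same volume per fish.
- Collect at the same time of day and interval after feeding, since liver size responds to both. Photograph each fish for standard length before fixation.
- Try three or four tips bundled together, with an asymmetric marker for identification. This coarsens the voxels, so compare about eight pilot fish scanned both ways. If boundaries suffer, scan singly with half the projections or detector binning. Stacking vertically preserves resolution, but mainly saves loading time.
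- Balance the diets within every collection, staining batch and scan, and segment blind. This is your best protection, because any drift then affects all groups alike.
- Freeze the scan and reconstruction settings, and include a stable phantom of known size each session. A stored fish is a poorer reference because it can change too.

Your 3% covers segmentation only, so remount and rescan five or six fish to see the fuller measurement error. I'd accept the cheaper protocol if it agrees within about 5% with no bias related to size. If instrument time is £35 of the £45, three fish per equal-length run would cost about £22 each, saving roughly £4,200.

Finally, check your tank numbers before starting. Diet is delivered to the tank, so six tanks of 15 per diet are much more informative than two of 45. Include tank as a random effect and batch as a factor, and report volumes with and without adjustment for length.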